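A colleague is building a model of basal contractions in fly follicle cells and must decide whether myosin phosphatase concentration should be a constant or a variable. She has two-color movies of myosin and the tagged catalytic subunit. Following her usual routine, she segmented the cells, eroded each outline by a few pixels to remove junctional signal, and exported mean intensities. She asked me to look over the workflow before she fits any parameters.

A fit to these exports could wrongly treat phosphatase as constant at the very place where it acts on myosin. During a pulse, the enzyme gathers at the myosin patch while its overall basal level hardly moves. An eroded outline still contains both the patch and most of the area supplying it, so their changes largely cancel.

With even depletion, the surviving fraction of the amplitude is p(1 − f)/[f(1 − p)], where p and f are the fractions of the cell covered by patch and mask. A patch covering a quarter and a mask covering three quarters leave just one ninth.

I recommended extracting the data again. She should register each cell on its centroid, average myosin over time, and fix a small square inside the half-maximum contour of the brightest medial patch. After correcting bleaching and normalizing to the mean, she should compare that square with the full outline. Local pulses with a level total would support modeling a conserved basal pool that moves into and out of the patch. The delay for fitting should come from cross-correlating the two local traces.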